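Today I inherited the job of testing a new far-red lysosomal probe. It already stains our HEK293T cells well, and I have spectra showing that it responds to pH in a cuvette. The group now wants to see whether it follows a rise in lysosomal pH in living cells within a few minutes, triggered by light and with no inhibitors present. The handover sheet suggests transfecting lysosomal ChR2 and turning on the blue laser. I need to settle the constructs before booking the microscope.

What I need above all is a stimulus whose direction I can trust. ChR2 passes protons, but with V-ATPase running it lowers lysosomal pH in these cells. It only raises pH once the pump is blocked. Following the sheet could make a good probe appear to respond backwards.

I will therefore order mCherry-tagged lysosomal NpHR3.0, the chloride pump, and coexpress lysosomal pHluorin as an independent witness. After recording a baseline, I will stimulate at 594 nm and read pHluorin with dim 488 nm light. My measure will be F/F0, meaning background-subtracted fluorescence over its prestimulation value. It should grow over one to three minutes.

I also need dishes with the tag, reporter and probe but no opsin, especially as yellow light might bleach the probe. I will keep the lowest power that gives a clear response while these stay flat, and check that imaging the probe does not itself move pHluorin.

Support for these directions is limited to one cell line and few replicates, so my own pHluorin trace comes first. Any pH values will need calibration.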